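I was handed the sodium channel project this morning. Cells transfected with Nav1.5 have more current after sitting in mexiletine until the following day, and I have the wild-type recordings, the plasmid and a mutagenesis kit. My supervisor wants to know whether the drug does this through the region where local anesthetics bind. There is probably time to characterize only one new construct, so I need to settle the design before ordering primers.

My reflex is F1760A, because it weakens acute block so strongly. But I am studying a slow gain in current, and that need not use the same contact. Mexiletine's enhancement survives F1760A and disappears with Y1767A. I could spend my only construct on F1760A and wrongly decide that the region doesn't matter. I'll order Y1767A.

Why would they differ? During trafficking, the channel may be closed or inactivated, with Y1767 facing a fenestration. Neutral mexiletine could hydrogen-bond there without reaching F1760. That picture comes from docking aimed at Y1767, so I shouldn't count it as confirmation.

I'll split every wild-type and mutant transfection into vehicle and 100 µM drug, wait 24 hours, and wash out. Then I'll record in roughly 15 mM sodium from −140 mV, checking that availability is complete. I need each construct's treated-to-vehicle current density ratio and the construct-by-treatment interaction, nesting cells within transfections.

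If only wild type responds, I'll write “supports a binding requirement,” because altered folding or gating could look the same.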